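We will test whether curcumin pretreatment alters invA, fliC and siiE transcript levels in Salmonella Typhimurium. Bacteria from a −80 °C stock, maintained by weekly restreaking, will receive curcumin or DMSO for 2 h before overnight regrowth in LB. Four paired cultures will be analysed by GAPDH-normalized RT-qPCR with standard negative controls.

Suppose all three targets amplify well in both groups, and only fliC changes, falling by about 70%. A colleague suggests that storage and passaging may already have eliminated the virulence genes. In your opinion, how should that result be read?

I start with what the qPCR responds to, which is template matching each primer pair. If the genes had been lost, I would see no specific product, or only late background, in both groups. All three amplify well, so with clean no-template and no-reverse-transcriptase controls they are present and transcribed. These are also chromosomal genes, which freezing and ordinary restreaking rarely remove. Passaging could introduce regulatory mutations, but both members of each pair would share them.

Next I wonder whether the normaliser could produce the drop. The bacterial GAPDH transcript, gapA, does vary with growth state, but it would have to rise about threefold, and that would make invA and siiE appear to fall too. Their stability argues against this, and against a general problem with RNA quality.

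What else could lower fliC alone? Typhimurium switches heritably between two flagellins, FliC and FljB, so cultures can differ in fliC while making just as much flagellin. That would matter if each arm began from a different colony or passed through a severe bottleneck. However, switching is rare per generation, and pairs split from one culture start with the same mixture. Chance switching is unlikely to give a 70% fall in the same direction across four pairs. Selection for one phase remains possible, though that would itself be an effect of treatment.

I would read the result as a real, roughly threefold reduction in fliC transcript in cultures regrown after curcumin exposure, with no detectable change in invA or siiE at that time. Gene loss does not explain it. Because the measurement comes many generations after treatment, it doesn't establish direct repression or exclude transient effects on the other two genes. Before extending the claim to fewer flagella, I would measure fljB and motility, and sample RNA at the end of the two-hour exposure.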